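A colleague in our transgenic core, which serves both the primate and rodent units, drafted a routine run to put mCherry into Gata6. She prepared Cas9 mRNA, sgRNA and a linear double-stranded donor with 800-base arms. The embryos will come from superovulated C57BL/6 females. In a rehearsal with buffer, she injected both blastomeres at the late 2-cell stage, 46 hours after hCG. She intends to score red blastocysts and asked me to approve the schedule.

The injection stage deserves a look in a shared core, because this schedule causes trouble when it is copied into macaques. Cynomolgus embryos give their best knock-in as zygotes, do much worse at two cells and do worst at four, despite being closer to genome activation.

Her embryos are C57BL/6, so they are mice, and the concern does not apply. In mice, late 2-cell injection gives roughly twice the knock-in of zygote injection, plausibly because a long G2 phase coincides with open chromatin. I approved the schedule, and the run can proceed as follows.

1. Prepare Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and her donor at 100 ng/µl.
2. For additional yield, add CasRx mRNA at 100 ng/µl with three or four Polq guides at 50 ng/µl apiece. Lowering Polq restrains microhomology-mediated end joining, leaving more breaks for homology-directed repair. Roughly a doubling is typical in mice, although some loci barely respond.
3. Inject both blastomeres 45–48 hours after hCG. Her 46 hours sits within that window.
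4. Assign part of every collection to Polq guides and part to control guides. Make comparisons within each collection, for three rounds or more.
5. Measure Polq transcripts by quantitative RT-PCR to establish that they fell.
6. Report red blastocysts as a fraction of all embryos injected, since counting only survivors hides toxicity. Sequence across both ends of the insert to confirm correct integration.

She should keep the knockdown simple. In these embryos, siRNA is not a dependable way to lower Polq, targeting Ku70 or Rad52 is inconsistent, and suppressing all three harms development. Little is known about the genomic safety of Polq knockdown, so any founders made later would need careful characterization. None of this changes her injection time.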